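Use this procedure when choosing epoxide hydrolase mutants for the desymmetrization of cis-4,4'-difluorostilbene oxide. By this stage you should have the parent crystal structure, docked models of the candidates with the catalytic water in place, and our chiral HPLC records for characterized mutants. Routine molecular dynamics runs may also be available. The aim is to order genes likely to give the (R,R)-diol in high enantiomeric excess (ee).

1. **Keep every candidate you can afford, regardless of near-attack counts.** With aryl groups on the reacting carbons, counting may get even the major enantiomer wrong about half the time. Simulated water remains at least 2.8 Å away, whereas the deciding clashes and conjugation apparently emerge around 2.4 Å. Longer runs will not close that distance, so compute both transition states.

2. **Take the controls through steps 3–7 first.** Include the parent and mutants favoring each enantiomer, because support for this procedure is limited and retrospective. Proceed only if it captures the reversals.

3. **Cut a cluster of about 300–350 atoms.** Retain the substrate, water, catalytic residues and pocket lining, since the lining distinguishes the two pathways. Protonate according to the mechanism, cap cuts with hydrogens, and fix selected edge atoms to preserve the pocket's shape.

4. **Optimize the reactant complex and both transition states.** Use B3LYP-D3(BJ)/6-31G(d,p). This is the essential step, because it captures the geometry during bond formation. Try alternative substrate orientations in case docking missed the best one.

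5. **Refine the energies.** Compute frequencies, zero-point energies and SMD solvation (dielectric constant 4) at the same level. Each transition state should have one imaginary mode along the reaction. Add the two corrections to 6-311+G(2d,2p) single points to account for vibration and the surroundings.

6. **Convert the gap to selectivity.** Use ΔΔE = E(S,S transition state) − E(R,R transition state) and ee ≈ tanh(ΔΔE/2RT). At 25 °C, 90% ee requires about 7.3 kJ/mol.

7. **Inspect the geometries to understand the gap.** Look for side-chain collisions, ring hydrogens within about 2.7 Å of the attacking oxygen, and attack angles strained away from 145°. Check whether the attacked carbon's aryl ring has a near-zero dihedral with the epoxide C–C bond. No single feature is reliable enough for ranking.

8. **Order mutants with large positive gaps.** Check their barriers above the reactant complex, as selective mutants can be sluggish. Treat differences within the control errors as ties, and confirm ee by HPLC.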